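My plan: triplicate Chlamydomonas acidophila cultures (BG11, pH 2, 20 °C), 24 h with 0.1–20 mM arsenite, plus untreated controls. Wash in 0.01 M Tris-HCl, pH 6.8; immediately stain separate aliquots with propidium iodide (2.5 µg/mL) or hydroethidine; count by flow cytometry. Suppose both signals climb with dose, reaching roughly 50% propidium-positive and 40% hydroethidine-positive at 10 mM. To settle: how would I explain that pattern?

At pH 2, arsenite is uncharged arsenous acid, which stays dissolved and can enter cells, where it binds protein thiols and disrupts metabolism. If supplied as the sodium salt, it also consumes about one proton per arsenite. The medium holds only roughly 10 mM free acid, so keeping the stated pH at 10–20 mM requires an acidified stock or readjustment on dosing. With pH held at 2, the series reflects arsenic exposure.

The cells next enter Tris at pH 6.8, where the shift might conceivably injure an acidophile. However, this alga already keeps its cytoplasm near neutrality, dilute buffer is a mild osmotic challenge for a walled freshwater cell, and staining is immediate. Untreated cells receive the same wash, so damage approaching 50% would be obvious in them. The wash might finish off a few badly injured cells, but is unlikely to create the dose response. Fully lysed cells are left in the supernatant, which would make the count understate mortality somewhat.

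The dyes then turn cell condition into fluorescence. Propidium enters through damaged membranes, while hydroethidine enters intact cells too and becomes fluorescent red on oxidation. Separate aliquots prevent their overlapping emissions from being confused. Chlorophyll also fluoresces, but mainly farther into the red, so ordinary filters and gates set on unstained cells should keep its contribution small.

The likeliest explanation is dose-dependent arsenite toxicity accompanied by oxidative stress. About half the recovered cells have lost membrane integrity at 10 mM, indicating a 24 h LC50 of roughly 10 mM if control staining is low. The 40% hydroethidine-positive fraction is consistent with increased superoxide, although the dye also responds to other oxidants. Oxidative damage plausibly contributes to death, but these readings do not establish that it causes death or that the same cells carry both signals.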